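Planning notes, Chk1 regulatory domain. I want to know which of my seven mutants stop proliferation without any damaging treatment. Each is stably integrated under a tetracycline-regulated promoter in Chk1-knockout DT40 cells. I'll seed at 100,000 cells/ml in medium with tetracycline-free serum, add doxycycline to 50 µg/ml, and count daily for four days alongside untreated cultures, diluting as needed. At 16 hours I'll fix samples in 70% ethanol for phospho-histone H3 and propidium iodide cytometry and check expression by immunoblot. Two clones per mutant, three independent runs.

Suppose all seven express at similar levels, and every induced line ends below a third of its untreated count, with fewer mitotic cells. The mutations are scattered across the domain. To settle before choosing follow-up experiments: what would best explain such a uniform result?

Doxycycline usually switches on these promoters at roughly 0.01 to 1 µg/ml. It also inhibits mitochondrial ribosomes, and at tens of µg/ml it commonly slows vertebrate cell growth. My dose is about fifty times the top of the usual range, and the untreated cultures lack both drug and protein, so they cannot separate the two effects.

DT40 cells double roughly eight to ten times in four days, so slowing growth by about a fifth would take counts below a third of control. Fewer mitotic cells would fit that too. Extra clones and repeats would all share the same exposure.

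The best explanation for seven scattered mutations behaving alike is therefore doxycycline toxicity. Widespread loss of autoinhibition, or an effect of excess Chk1 itself, remains possible, but this experiment could not establish either.

Before following up any mutant, I will titrate to the lowest dose giving adequate expression and repeat alongside identically treated empty-vector and wild-type Chk1 lines. Only inhibition beyond those controls can be credited to a mutation.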